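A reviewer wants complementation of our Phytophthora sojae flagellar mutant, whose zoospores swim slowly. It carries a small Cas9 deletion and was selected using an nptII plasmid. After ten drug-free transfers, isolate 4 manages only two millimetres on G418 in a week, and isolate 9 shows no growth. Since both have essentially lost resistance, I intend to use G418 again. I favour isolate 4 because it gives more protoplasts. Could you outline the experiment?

Those two millimetres should change your choice to isolate 9. Weak growth suggests that nptII is only partly silenced, so isolate 4 could yield many colonies that never took up DNA. Complete silencing allows clean selection with a new nptII copy, even though the old DNA remains.

Qualify isolate 9 yourself, because experience with reuse comes from very few lines. Repeat the plate test at 50 μg/ml with wild-type and resistant controls. Check that RT-PCR finds no nptII message, while actin and a resistant line amplify properly. Then plate protoplasts regenerated without plasmid, requiring good recovery on plain medium and none on G418. Should anything survive, passage further and retest, or change to oxathiapiprolin selection.

Next, cotransform fresh nptII plasmid and your rescue construct, protected from lingering Cas9 by synonymous guide-site changes. Keep the same drug concentration and include another no-plasmid control. If it is clean, genotype single-zoospore derivatives of your colonies. Before measuring swimming, compare the flagellar transcript with wild type during zoospore production.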